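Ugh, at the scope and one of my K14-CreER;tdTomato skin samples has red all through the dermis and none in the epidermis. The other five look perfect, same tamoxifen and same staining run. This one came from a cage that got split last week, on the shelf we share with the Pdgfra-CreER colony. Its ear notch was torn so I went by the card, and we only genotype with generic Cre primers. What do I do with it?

Set it aside and leave it out of the K14 analysis for now. It is very probably a Pdgfra-CreER mouse that got swapped at the cage split. That driver labels dermal fibroblasts and spares the epidermis, and generic Cre primers cannot tell the lines apart.

1. While you are at the scope, save images with the same settings as a good sample. Spindle-shaped red cells with unlabeled follicle epithelium would fit Pdgfra.
2. Genotype tissue from this actual specimen, using leftover skin or a few thick sections, since the original ear clip may belong to another mouse. Run driver-specific PCRs for both lines with known positives. Short amplicons work best on fixed tissue.
3. Tell the Pdgfra colony's owner today, since they may have your mouse. Check notches and regenotype the cages involved before anyone breeds or doses from them.

If it types as Pdgfra, record it as misidentified, and check the parents if no swap turns up. If the PCR fails, exclude it because its identity cannot be verified. Carry on with the other five, and use driver-specific primers from now on.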